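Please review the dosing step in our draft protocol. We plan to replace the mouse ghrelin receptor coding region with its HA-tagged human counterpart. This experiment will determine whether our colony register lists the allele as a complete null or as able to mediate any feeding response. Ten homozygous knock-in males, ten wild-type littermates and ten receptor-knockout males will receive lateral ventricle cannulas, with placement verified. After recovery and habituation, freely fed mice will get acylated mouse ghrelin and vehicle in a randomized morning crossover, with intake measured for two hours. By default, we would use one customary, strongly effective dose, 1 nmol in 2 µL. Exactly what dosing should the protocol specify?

The register entry depends on distinguishing no response from any response, so the dose must be high enough to reveal a weakened receptor. A dose that is strongly effective in wild-type mice does not automatically meet that requirement, because the knock-in differs in receptor species, carries a tag and may express less protein.

The first step is to estimate exposure. One nanomole in 2 µL is 500 µM, and dilution into roughly 40 µL of cerebrospinal fluid gives about 25 µM. Ghrelin activates its receptor at low nanomolar concentrations. Tissue exposure is uncertain, but even an assumed hundredfold loss to clearance, deacylation and diffusion leaves about 250 nM. The customary dose is therefore probably far above that needed to occupy receptors near the ventricles.

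Against that margin, the species difference is minor, since mouse and human ghrelin share the acylated N-terminus that activates the receptor, and the human receptor responds well to both. A tag that weakened binding tenfold would still leave most receptors occupied. Reduced expression or poor coupling could shrink the response, but extra ligand cannot compensate once the available receptors are filled. A higher dose would thus add little sensitivity while inviting nonspecific effects, and lower doses would measure potency, which the register does not ask about.

The remaining risks are covered by the design. Genotypes may differ in baseline intake, but each mouse is compared with its own vehicle session. Placement checks and wild-type responses establish delivery and peptide activity, while the knockouts show any effect independent of the receptor. Morning testing in fed mice keeps background eating low.

Underdosing is unlikely to make a functional allele look null. The protocol should specify the default: a single intracerebroventricular injection of 1 nmol acylated mouse ghrelin in 2 µL, crossed over with 2 µL vehicle, identically in all three genotypes.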